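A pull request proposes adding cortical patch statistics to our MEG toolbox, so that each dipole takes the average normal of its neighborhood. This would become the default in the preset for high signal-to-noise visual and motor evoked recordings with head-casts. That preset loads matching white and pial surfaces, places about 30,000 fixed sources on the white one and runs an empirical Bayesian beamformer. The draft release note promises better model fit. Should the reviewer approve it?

Request link vectors as the default before approving. A dipole produces sensor signals Lus, where L is its three-column lead field, u its direction and s its amplitude. Thus u determines the pattern available for fitting. Patch averaging refines u as a white-surface perpendicular, without meaningfully improving fit. Modeling current as running from white vertex w to pial partner p instead gives u = (p − w)/‖p − w‖. Whether this captures columns or a patch's net current, fit improves for nearly everyone. The subtraction requires pairs, so ask for identical retained vertices and triangles on both meshes, sources at w and recomputed lead fields.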